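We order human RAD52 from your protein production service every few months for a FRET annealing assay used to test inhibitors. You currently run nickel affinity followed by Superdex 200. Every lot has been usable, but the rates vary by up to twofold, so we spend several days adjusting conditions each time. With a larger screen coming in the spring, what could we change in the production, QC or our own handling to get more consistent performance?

I would make one large lot for the whole screen and add a heparin step between the nickel and Superdex columns. The likeliest cause of the variation is a changing active fraction, through bound nucleic acid or aggregation, and your current purification can let both through.

In production, we would add nuclease at lysis, wash the nickel column with 1 M NaCl, and elute the heparin column with a gradient from about 0.15 to 1 M salt. We would then pool the same Superdex window each time, omitting the leading edge, and flash-freeze single-use aliquots in a fixed buffer with about 200 mM KCl, 10% glycerol and reducing agent.

For QC, we should require an A260/A280 of about 0.7 or below, no clipping on a gel, consistent DLS and no nuclease activity. Most usefully, each lot should be titrated in your assay beside a reference lot, so you can dose by activity. Comparing leftover lots on one plate now would also show whether the variation comes from the protein or the assay day.

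Lots might also differ in their mix of open rings and less active closed rings, which Superdex does not reliably separate. Not every lab sees both, so we would check fast and slow lots on Resource S (pH 7.0, 0.2 to 0.6 M NaCl). If EM confirms both forms, we could supply just the open rings, which elute first.

At your end, thaw once, spin, and dilute just before use in low-binding plastic with 0.01% Tween 20 and 0.1 mg/mL BSA. Keep temperature, final salt, DMSO and oligo batch fixed. Annealing can fall with excess RAD52, so work just below the optimum. Send us your well count and we can size the lot with 50% spare.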